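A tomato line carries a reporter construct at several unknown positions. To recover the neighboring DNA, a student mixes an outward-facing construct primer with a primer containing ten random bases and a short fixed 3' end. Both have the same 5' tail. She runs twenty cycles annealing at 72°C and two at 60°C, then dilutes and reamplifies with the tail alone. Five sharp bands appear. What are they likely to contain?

Follow each molecule's history. L stringent cycles copy T construct ends into T × L strands. With degenerate priming probability p, junctions scale as TLp. Background from N genomic site pairs requires two such events, giving Np². Their ratio is TL/(Np), which reamplification roughly preserves. Merely counting sites omits p, probably tiny with a million primer variants. So expect junctions, and keep to one to three permissive cycles, because more let background accumulate. This model is inferred from limited maize work, so check that neither primer alone yields bands after reamplification.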